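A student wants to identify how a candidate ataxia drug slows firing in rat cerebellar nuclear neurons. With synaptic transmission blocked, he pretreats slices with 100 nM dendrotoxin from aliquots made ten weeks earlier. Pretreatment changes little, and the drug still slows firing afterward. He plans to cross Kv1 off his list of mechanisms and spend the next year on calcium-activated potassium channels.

**1. What is the standard inference, and where does it fail?**

An effect that survives a blocker is normally considered independent of the blocked channel. That assumes block occurred. Even properly frozen dendrotoxin may deteriorate within weeks, and his uneventful pretreatment offers no evidence of activity.

**2. What must he do before changing direction?**

He should confirm that this batch, delivered through his own perfusion system, increases spontaneous inhibitory currents in Purkinje cells with inhibitory transmission intact. Failing that, he should redo the drug experiment with fresh, validated toxin. Any null from stock past about four weeks needs such support. The age limit is tentative, so the control carries more weight.

**3. How can he recognize block in the nuclear neurons themselves?**

In large cells, he should expect a threshold decrease of only 1.5 to 4 mV. He must restore the original interspike voltage with steady current, because depolarization inactivates sodium channels and disguises the decrease. He then compares thresholds at 10 V/s, averaging at least 50 peak-aligned spikes for each condition.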